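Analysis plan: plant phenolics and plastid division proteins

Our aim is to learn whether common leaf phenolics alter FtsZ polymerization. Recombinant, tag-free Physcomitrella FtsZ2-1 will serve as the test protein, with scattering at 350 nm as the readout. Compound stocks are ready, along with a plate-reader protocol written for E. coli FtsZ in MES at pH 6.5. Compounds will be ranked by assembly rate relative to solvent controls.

Replace the MES buffer with 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, adjusted with KOH to exclude inhibitory sodium. Acidic or neutral conditions aggregate the moss protein, so the inherited protocol could rank effects on clumping. Neither an Arabidopsis buffer nor additional salt solves this.

Because evidence for the recipe is thin, first confirm GTP-dependent filaments by microscopy. Then subtract matched GTP-free wells and divide each maximum slope by the solvent control's. Check compound stability, since many phenolics oxidize in alkali, and restrict conclusions to pH 10.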